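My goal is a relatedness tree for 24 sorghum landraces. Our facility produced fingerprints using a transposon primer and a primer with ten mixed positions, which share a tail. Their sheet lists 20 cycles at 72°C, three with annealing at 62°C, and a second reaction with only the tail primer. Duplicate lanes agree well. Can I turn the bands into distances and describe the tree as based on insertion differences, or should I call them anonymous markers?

That description is probably justified, and one control experiment should come before the tree. Ask the facility to repeat the first reaction for each landrace with each primer separately and with both, then reamplify everything. If only the pair gives distinct bands, read them as transposon junctions. Faint control smears are acceptable.

Calling them anonymous because sorghum offers so many mixed-primer sites would undersell your data. With just three permissive cycles, that primer seldom initiates a strand. Anonymous products require it to do so twice, while the already enriched transposon flanks require it once. Should it produce bands alone, have the facility cut those cycles to one or two before you score anything.

This reasoning has little direct testing, so clone and sequence a handful of bands to confirm the element boundary.

Then record presence and absence, and calculate Jaccard distance as 1 − a/(a + b + c), where a counts shared bands and b and c count those unique to each landrace. Build a neighbor-joining tree and bootstrap over bands. Report absences as undetected insertions, because recovery may be incomplete.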